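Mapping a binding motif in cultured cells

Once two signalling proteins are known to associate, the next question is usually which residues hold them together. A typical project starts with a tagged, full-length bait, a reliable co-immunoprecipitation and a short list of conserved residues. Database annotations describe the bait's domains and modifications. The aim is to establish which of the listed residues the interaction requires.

The customary approach replaces each residue with alanine and treats lost binding as a lost contact. However, a substitution can raise phosphorylation at a distant inhibitory site and switch the bait off. A dispensable residue then looks essential, even with normal expression and solubility.

If the bait has a known inhibitory site, confirm its position in your isoform and make every candidate mutation twice, once with that site intact and once with it changed to alanine. Including both parent constructs, n candidates require 2n + 2 plasmids.

Run them together and blot the precipitates for bait, partner and inhibitory-site phosphorylation, using the site mutant as the phospho-antibody's negative control. Divide the partner and phosphorylation signals by bait. Compare singles with wild type and doubles with the site mutant, since removing inhibition may itself improve binding.

Increased phosphorylation with recovery in the double points to regulation. Partial recovery allows both regulatory and contact roles. Loss on both backgrounds fits a contact, provided misfolding is excluded. How often the indirect effect occurs is unknown, so let this panel decide for your protein.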